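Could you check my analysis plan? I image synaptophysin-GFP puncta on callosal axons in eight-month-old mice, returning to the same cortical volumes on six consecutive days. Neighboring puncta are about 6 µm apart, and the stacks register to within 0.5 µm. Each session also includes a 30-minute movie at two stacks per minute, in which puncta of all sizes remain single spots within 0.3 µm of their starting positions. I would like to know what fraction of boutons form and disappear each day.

Most people would begin by matching puncta between consecutive days, and that is the right choice here. Matching fails when puncta travel, split or merge between sessions, as they do in developing axons, because a relocated bouton is scored as both a loss and a gain. Your movies supply the relevant check: these adult puncta stay intact and move less than your registration error.

1. Align each pair of stacks, using the blood vessels to confirm the location.
2. Detect puncta in 3D with the same settings throughout. Drop sessions in which bone regrowth or a shift in brightness changes what you can detect.
3. Match puncta one to one along each axon. A radius of about 1.5 µm comfortably exceeds your positional error while staying well short of the neighbors.
4. Score unmatched earlier puncta as eliminated and unmatched later puncta as formed.
5. Calculate daily elimination as 100 × lost/earlier count, and daily formation as 100 × gained/earlier count.

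Summarize both rates for each mouse, since volumes from one animal are not independent.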